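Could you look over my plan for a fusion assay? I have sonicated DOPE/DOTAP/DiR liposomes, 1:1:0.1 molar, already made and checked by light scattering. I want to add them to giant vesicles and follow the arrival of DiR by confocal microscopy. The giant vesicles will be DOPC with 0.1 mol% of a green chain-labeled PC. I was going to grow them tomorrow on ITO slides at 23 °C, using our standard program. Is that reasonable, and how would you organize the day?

Yes, grow them at 23 °C with your standard program.

Temperature would need special attention if you were making the giant vesicles out of the DOPE/DOTAP/DiR blend. With about 5 mol% dye, that mixture can develop links between bilayers at room temperature, which probably explains why it needs electroforming near 3 °C. In your assay, however, it arrives as finished small liposomes. The film on the slides is DOPC with a trace of label, which is both fluid and lamellar on the bench. Chilling it would add work and could leave you with smaller targets.

I would organize the day like this.

1. Clean the ITO slides as you normally do, and spread about 15 µL of the labeled DOPC at roughly 1 mg/mL in chloroform.
2. Remove the solvent under vacuum for at least 15 minutes.
3. Build the chamber with a 1 mm spacer and add sucrose. A concentration of 150 mM is suitable if your other solutions match it osmotically.
4. Run your usual DOPC amplitude, frequency and duration at room temperature.
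5. Meanwhile, prepare the observation glass with your normal coating. Check the osmolality of the glucose and of the liposome suspension, so that neither shrinks or bursts the targets.
6. Harvest gently with a wide-bore tip, dilute into the glucose and give the vesicles about 30 minutes to settle.
7. Choose isolated vesicles without internal membranes, and record both channels for a baseline.
8. Add the small liposomes slowly and start the time series. Give a second well the same volume of liposome-free solution to check for bleaching and bleed-through.

When you interpret the images, remember that docked liposomes also put DiR at the rim, so that signal alone does not prove fusion. The growth protocol itself needs no change.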